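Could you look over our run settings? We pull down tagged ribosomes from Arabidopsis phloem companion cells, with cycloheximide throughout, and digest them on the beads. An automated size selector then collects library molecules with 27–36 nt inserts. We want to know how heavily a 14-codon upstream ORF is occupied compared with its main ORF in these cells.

Reset the instrument for inserts of about 20–38 nt, allowing for adapters. Your current program rejects the 21–25 nt footprints of ribosomes with empty A-sites, which cycloheximide does not eliminate. They can be overrepresented early in an ORF, and all fourteen of your codons are early. Your ratio would therefore probably come out low, although the gap could be small. Evidence varies between labs, so measure the effect in your pull-downs. Verify triplet phasing in the short class, then compare the per-codon ratio from long reads with that from both classes together.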